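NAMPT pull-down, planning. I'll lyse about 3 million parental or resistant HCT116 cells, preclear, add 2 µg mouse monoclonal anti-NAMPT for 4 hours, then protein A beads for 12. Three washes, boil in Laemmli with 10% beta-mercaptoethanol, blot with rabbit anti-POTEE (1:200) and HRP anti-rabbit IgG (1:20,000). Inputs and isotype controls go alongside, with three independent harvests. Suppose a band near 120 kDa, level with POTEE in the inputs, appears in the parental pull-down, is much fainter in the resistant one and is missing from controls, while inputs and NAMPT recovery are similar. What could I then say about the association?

The first consideration is whether the band could come from the precipitating antibody. Boiling releases the 2 µg of mouse IgG, and an anti-rabbit secondary can cross-react weakly with it. In 10% beta-mercaptoethanol, however, its chains run near 50 and 25 kDa, far from 120 kDa. An explanation based on incompletely reduced IgG would require a species that matches the input band, is absent from the isotype control and repeatedly favours parental samples despite equal antibody additions. That combination is very unlikely.

Nonspecific capture also deserves thought, since POTEE has an actin-like region and twelve hours on beads allows sticky proteins to accumulate. To explain the result, such background would have to approach the parental signal, yet the precleared isotype controls show none. Similar inputs and NAMPT recovery likewise exclude lower POTEE abundance or poorer bait capture as reasonable explanations for the faint resistant band.

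The remaining question is identity. POTE family members are very similar, and an antibody against POTEE may also recognise a paralogue of nearly the same size, such as POTEF. This could affect which family member is named, but would not remove the difference between the lines. A claim that specifically excludes the paralogues would need unique peptides by mass spectrometry or equivalent antibody validation.

If the pattern holds over the three harvests, it supports the conclusion that POTEE, as detected by this antibody, specifically co-immunoprecipitates with NAMPT from parental HCT116 lysates, and that the association is markedly reduced in resistant cells. The reduction can be expressed as POTEE signal per unit of recovered NAMPT, relative to parental. The association may be direct or mediated by other components of a complex, and whether its loss contributes to resistance is a separate experimental question.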